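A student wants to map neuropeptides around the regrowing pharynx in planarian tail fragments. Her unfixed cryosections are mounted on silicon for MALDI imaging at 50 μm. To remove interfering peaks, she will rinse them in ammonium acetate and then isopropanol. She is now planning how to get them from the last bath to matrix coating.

Transfer the sections, still wet with isopropanol, into a critical point dryer.

**What happens inside?** Cover them with isopropanol, replace it completely with liquid CO₂, and spend 4 min above 31 °C and 1200 psi. Depressurize slowly while warm.

**Why not use nitrogen or a desiccator?** Both can crack this tissue enough to spoil 50 μm maps, probably through surface tension, which supercritical drying avoids.

**How can she tell it worked?** The benefit is unquantified, so she should compare before-and-after photographs for cracks and verify that known neuropeptides still mark the ganglia.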